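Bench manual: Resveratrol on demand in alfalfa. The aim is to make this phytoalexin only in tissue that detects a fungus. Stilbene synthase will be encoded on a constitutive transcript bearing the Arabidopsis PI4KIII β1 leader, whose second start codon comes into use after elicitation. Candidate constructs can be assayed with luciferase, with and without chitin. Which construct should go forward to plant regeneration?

A frameshift between this leader's starts leaves resting expression in agroinfiltrated Nicotiana benthamiana, even with a Kozak context added. Including a spacer as well gives tight, inducible control in stable Arabidopsis, making that the design to try in alfalfa.

1. Clone the complete 576-nucleotide leader. Its final 86 nucleotides alone do not respond.
2. Set a strong Kozak context directly ahead of start one. Spacing without it leaves a faint signal.
3. Add five histidine codons and a thymine to the three bases separating the starts. The resulting 19 nucleotides supply both spacing and frameshift.
4. Join the payload at start two. Remove any extra junction start, or first-frame stop before the payload, to preserve the intended reading frames.
5. Compare this with frameshift-only, Kozak-only and 15-nucleotide-spacer-only constructs sharing that frameshift. Replicated dual-luciferase assays with and without chitin will show what alfalfa requires.
6. Reserve the final verdict for stable plants, since transient assays can retain background. Look for increased enzyme without increased mRNA.

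Regenerate from the full design unless a simpler candidate is both silent and strongly inducible.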